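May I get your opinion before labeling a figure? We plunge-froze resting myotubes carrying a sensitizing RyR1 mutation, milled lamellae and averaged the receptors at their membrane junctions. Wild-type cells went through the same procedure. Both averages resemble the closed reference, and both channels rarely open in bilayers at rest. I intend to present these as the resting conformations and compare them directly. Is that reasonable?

Expecting the grid to mirror resting bilayers is standard, but it can fail after purification in CHAPS with lipid, which may open a sensitized mutant while wild type remains shut. Your receptors were frozen inside cells and were never solubilized, so that push is absent. Go ahead and label both as resting conformations. You need no extra stimulated recordings to anticipate a detergent effect. Filter the maps to the same resolution, align them and compare, calling the pore itself closed only if the inner helices and gate are resolved.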